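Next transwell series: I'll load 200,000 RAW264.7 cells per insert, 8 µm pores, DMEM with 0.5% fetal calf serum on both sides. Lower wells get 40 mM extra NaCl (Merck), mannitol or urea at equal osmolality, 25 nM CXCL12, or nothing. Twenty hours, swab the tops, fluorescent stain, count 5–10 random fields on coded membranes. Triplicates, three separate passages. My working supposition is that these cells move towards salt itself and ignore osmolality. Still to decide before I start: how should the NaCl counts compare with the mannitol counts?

A cell landing on your membrane first has to settle and attach in low serum. During that time it meets extra sodium and chloride coming through the pores, or a similar osmotic load from mannitol. Either will shrink it slightly, but an extra 75–80 mOsm/kg is tolerable, and it should recover its volume and remain able to crawl. On your supposition, only the salt gives it an additional reason to cross.

It might also meet endotoxin, to which RAW264.7 cells are very sensitive. However, anything in the medium or serum is shared by all wells, so a false salt effect would need contamination specific to the NaCl. You are adding only about 2.3 mg/ml, so reaching even 0.1 ng/ml endotoxin would require roughly 40 ng per gram of salt. That is unlikely for a clean, high-grade inorganic reagent, and endotoxin would not reliably increase migration anyway.

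The cell's surroundings also change with time. Salt and mannitol will largely equilibrate across the insert within several hours, so any directional cue comes early, followed by a long spell in fairly uniform medium. Cells that have already crossed should mostly remain attached and be counted. The fading gradient could therefore reduce the difference, but gives no reason to expect it to reverse. Add the cells promptly and keep assembly timing consistent.

If your supposition holds, NaCl counts should be higher than mannitol counts, with mannitol and urea close to the unstimulated wells and CXCL12 clearly above baseline. Mannitol is the stronger osmotic comparison because urea enters cells, and you will need about 75–80 mM to match the salt. Equal increases with NaCl and mannitol would point to tonicity instead. To attribute a salt-specific increase to direction rather than general motility, include wells with extra NaCl on both sides.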